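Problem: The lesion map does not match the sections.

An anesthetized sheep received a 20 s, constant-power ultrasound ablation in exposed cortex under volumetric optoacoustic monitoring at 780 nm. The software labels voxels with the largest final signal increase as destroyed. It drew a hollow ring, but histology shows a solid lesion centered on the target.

Likely cause: Coagulation increases scattering, probably shading the core, whose signal then falls below the rim's despite continued heating.

Remedy: Plot baseline-normalized averages for concentric ellipsoidal shells, using only frames with ultrasound on. Label shells whose rise breaks off and fits a saturating exponential poorly (initially R² < 0.95). If breathing disturbs the traces, try flagging slopes below −5% per second. The boundary lies within the outermost labeled shell.

Check: Support for the slope rule is thin and results vary among laboratories, so calibrate both cutoffs against your sections.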